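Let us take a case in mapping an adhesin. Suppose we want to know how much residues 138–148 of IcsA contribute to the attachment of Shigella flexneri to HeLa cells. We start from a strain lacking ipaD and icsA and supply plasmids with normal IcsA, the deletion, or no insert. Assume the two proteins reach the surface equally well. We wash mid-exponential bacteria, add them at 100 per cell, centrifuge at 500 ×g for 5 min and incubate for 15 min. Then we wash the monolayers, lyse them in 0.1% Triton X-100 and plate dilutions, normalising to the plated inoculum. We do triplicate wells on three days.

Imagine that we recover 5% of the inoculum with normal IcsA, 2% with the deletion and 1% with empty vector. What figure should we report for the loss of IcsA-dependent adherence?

We should report a loss of about 75% of IcsA-dependent adherence. Empty vector gives 1% recovery without any IcsA, so we subtract that background from both strains. Normal IcsA then contributes 4 percentage points and the deletion contributes 1, leaving a quarter of the activity. The uncorrected fall from 5% to 2%, or 60%, describes total adherence.

Might our counts include bacteria that have invaded, since Triton releases those too? That would require appreciable entry, but all three strains lack IpaD, which Shigella needs to invade, so we can treat the colonies as attached bacteria. We calculate the corrected loss for each day and report the mean and spread of those three values.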